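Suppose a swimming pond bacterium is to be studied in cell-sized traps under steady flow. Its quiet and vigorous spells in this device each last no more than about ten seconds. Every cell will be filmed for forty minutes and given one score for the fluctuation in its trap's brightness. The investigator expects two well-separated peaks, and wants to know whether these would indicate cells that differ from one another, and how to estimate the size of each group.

**1. When can two peaks mislead, and does that apply here?**

They mislead when cells change between high and low motion and a recording is short enough to be dominated by one spell. A capable swimmer can then land in the lower peak through timing alone, as happens with trapped E. coli and Salmonella filmed for a few minutes.

Here, forty minutes covers at least a couple of hundred spells. Each score therefore averages over the cell's switching. If all cells behaved alike, their scores would gather around one value. Two separate peaks reflect differences that last across the recording.

**2. How should the scores be obtained?**

Film by phase contrast at 50 frames per second and extract the mean intensity of each trap in each frame. Keep only the period when the cell is inside, removing its entry and exit. Calculate the standard deviation over that entire period and divide it by the standard deviation for an empty trap. This ratio measures confined motion and should not be presented as a swimming speed.

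Record dead cells and motor-stopped cells of the same strain at the same flow. Use them to interpret the lower peak, without first removing cells that resemble them, because weakly moving cells can overlap these controls.

Plot one score per cell, place a boundary in the gap between the peaks, and divide the count on each side by the total. Repeat with independent cultures, and obtain an interval by resampling cultures and then cells within them.

**3. What may the investigator conclude?**

With the expected separation, the cells differ lastingly in their average motion in the trap, although the scores do not reveal the cause or show that it is inherited. No window-by-window classification is needed. The investigator should use the whole-recording scores and report both groups' proportions, together with the forty-minute duration.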